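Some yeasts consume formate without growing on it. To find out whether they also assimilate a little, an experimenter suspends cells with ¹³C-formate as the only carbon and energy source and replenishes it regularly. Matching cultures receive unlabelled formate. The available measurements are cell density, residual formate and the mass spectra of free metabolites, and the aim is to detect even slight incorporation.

Harvest at about 24 hours, while the cells are still using formate.

**1. Why would three days of feeding give a poorer answer?**

Enrichment in a free pool reflects what has recently flowed into it. Formate is a meagre fuel, and the likely sequence is that cells starve, incorporation stops and unlabelled cell material displaces the tracer. Most pools can therefore be less enriched by day three, with methionine a possible exception.

**2. How can you tell whether one day suits your culture?**

Check it directly, since the figure is a lightly tested guide and may vary with preculture. Every 5 to 12 hours, calculate q = ΔC/(Δt × X), where ΔC is the concentration lost since the last feed, Δt is the interval and X is cell density. Stop early if q drops abruptly. An additional late sample will show how much label disappears.

**3. What counts as incorporation?**

The M+0 share of a fragment's isotope-corrected signal must fall below the control value by more than both error and replicate scatter. Use only fragments whose controls agree with theory within 5%.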